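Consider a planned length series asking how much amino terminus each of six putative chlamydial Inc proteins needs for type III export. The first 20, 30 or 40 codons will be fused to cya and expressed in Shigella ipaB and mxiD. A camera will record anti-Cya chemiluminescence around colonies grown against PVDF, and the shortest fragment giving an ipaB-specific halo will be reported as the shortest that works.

Start from what a halo requires. The fusion must be made, exported during colony growth, and captured in a detectable amount. An ipaB-specific halo shows that all three happened. A blank does not say which one failed, so it cannot show that a fragment is too short.

It follows that:

secreted fusions = halo positives + secreted fusions without halos.

The planned analysis sets the last term to zero. Yet most halo-negative Inc fusions are secreted in liquid, so that term must be measured for every blank in the series.

Grow each in both strains to exponential phase, and immunoblot the pellet and the supernatant, concentrated 25-fold relative to it, for Cya. Require cAMP receptor protein to stay in the pellet and IpaD to reach the ipaB supernatant.

For equal loaded volumes and unsaturated supernatant and pellet bands S and P:

released share = (S/25) / (P + S/25).

Thus a faint S beside an enormous P represents very little export and can reasonably be scored negative, though no numerical threshold has been set. For each protein, report the shortest tested fragment giving either a halo or a clear released share in ipaB alone.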